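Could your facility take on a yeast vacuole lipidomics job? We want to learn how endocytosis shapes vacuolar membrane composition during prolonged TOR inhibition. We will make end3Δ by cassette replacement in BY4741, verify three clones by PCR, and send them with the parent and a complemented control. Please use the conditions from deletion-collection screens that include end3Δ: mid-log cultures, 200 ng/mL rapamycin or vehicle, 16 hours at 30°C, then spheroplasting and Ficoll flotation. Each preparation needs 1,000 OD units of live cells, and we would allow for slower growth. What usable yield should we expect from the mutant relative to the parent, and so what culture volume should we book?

Your allowance for slower growth covers how much biomass accumulates, but the preparation needs cells that are alive and can be opened gently, and the treatment could affect both.

Rapamycin does more than arrest growth. It drives remodeling of the plasma membrane, including endocytic removal of transporters, and end3Δ cells are defective in that route. A dose that merely arrests the parent could therefore kill the mutant over sixteen hours, while dead cells would still contribute to OD. Inclusion in deletion screens is limited reassurance, because growth scores need not distinguish arrest from death, and collection strains can carry suppressors that your fresh deletions will lack. PCR and complementation establish the genotype and its responsibility for a phenotype, but do not secure the yield.

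The incubation temperature worries me less, since 30°C is generally permissive for end3Δ. The vehicle should be harmless if it is dilute ethanol or DMSO, although a stock containing Tween would add detergent to a strain with a compromised surface. Sixteen hours will also carry the vehicle cultures well beyond mid-log unless they are diluted.

Spheroplasting adds another selection. Prolonged TOR inhibition toughens the wall against digestion, and end3Δ already has an abnormal wall, so one digestion could leave some cells intact while bursting others. Ficoll then selects for buoyancy, so altered vacuoles may be recovered differently, and lipid droplets induced by rapamycin can float with them. Simply growing more would not help if the resulting fraction came from a small, unrepresentative surviving population.

I can't give you a defensible yield ratio from this, and it could be far below what growth rate suggests. We can take the job, beginning with one small pilot of the three clones, parent and complemented control, measuring viability by dye exclusion and spheroplast conversion at four, eight and sixteen hours. If the mutant stays largely viable and digestible, we will book 1,000 divided by its measured usable OD units per mL, plus a margin. Otherwise, we will use the longest exposure it tolerates for every strain and calculate the volume from that.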